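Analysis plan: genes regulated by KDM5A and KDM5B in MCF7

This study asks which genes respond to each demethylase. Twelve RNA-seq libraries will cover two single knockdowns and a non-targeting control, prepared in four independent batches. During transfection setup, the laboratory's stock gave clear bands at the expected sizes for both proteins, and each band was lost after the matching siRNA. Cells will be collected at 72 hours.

Both arms will proceed as designed. Libraries need reallocating when a stock lacks the target, leaving only off-target effects and noise to measure. NSD1 in HepG2, with mRNA at about 1% of TBP or less, presents that risk. Here, the setup blots already demonstrate both proteins in the cells being used.

We will verify depletion at harvest, measure H3K4me3 against total H3 and model counts by batch and treatment. Each knockdown will be compared with control at a 5% false discovery rate, and leading genes will be retested with independent siRNAs.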